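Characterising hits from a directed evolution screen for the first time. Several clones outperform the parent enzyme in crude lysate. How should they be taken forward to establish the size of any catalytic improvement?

Purify the best clones and measure their kinetics side by side with the parent. Lysate activity reflects both how much active enzyme is present and how good it is, and screens often reward better expression or stability.

First restreak and sequence the hits, discard duplicates, and retransform the plasmids into fresh host cells. Retest three or four colonies each, with parent and empty-vector controls on the same plate. A gel of the soluble fractions will show whether extra activity simply follows a stronger band.

Take perhaps three to five confirmed variants forward. Express them and the parent from the same gene background (don't codon-optimise only the winners), with the same host, induction and temperature, and scale up poor producers instead of changing their conditions. If an enzyme folds with difficulty, codon usage and expression temperature alone can shift its apparent kcat severalfold, probably through folding differences that even an inhibitor resin may not remove.

Purify them all by the same method into the same buffer. Aim for three independent preparations each, because replicate wells only capture assay precision. Measure concentration by absorbance at 280 nm and, where possible, titrate active sites or check cofactor occupancy, since any error in active concentration goes straight into kcat.

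Measure initial rates at eight to twelve substrate concentrations, from about 0.2 to at least 5 times each variant's Km. Stay below 10% conversion, subtract enzyme-free blanks, and confirm that doubling the enzyme doubles the rate. Fit the Michaelis-Menten equation directly, and report kcat, Km and kcat/Km as values and fold changes over the parent, with confidence intervals across preparations. If you can't approach saturation, report only kcat/Km from the initial slope.

Begin under the screening conditions, so you can check whether the constants explain the lysate advantage. If you screened with a surrogate substrate, test the real one early, as gains don't always transfer. When purification is impractical, normalising lysate rates by quantitative western blot gives a useful ranking, though only an approximate fold improvement.

Keep any variants whose advantage disappears on purification and check their melting temperatures. A more stable or better-expressed enzyme can make an excellent parent for the next round.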